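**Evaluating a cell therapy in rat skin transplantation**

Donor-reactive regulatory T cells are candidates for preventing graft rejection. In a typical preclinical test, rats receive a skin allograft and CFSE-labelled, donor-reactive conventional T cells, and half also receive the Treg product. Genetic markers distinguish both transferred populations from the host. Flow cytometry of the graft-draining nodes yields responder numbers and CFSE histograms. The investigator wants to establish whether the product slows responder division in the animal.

A lymph node is an open compartment, and its contents reflect departure as well as division. Antigen-specific Tregs appear to delay the departure of divided cells. On a single early day, treated nodes may thus show more responders and greater CFSE loss even though the product works. Suppression must be judged across successive days and several organs.

1. Run a pilot with responders alone to locate early division, arrival in the spleen and the fall in node counts. Days 3, 4 and 5 are a starting point, although grafts may need a later window.
2. Harvest at least three to five rats per group on each consecutive day of that window.
3. Take draining nodes, spleen, a non-draining node and the graft. Determine total responders per organ with counting beads, gating out the product.
4. Compare CFSE profiles for each organ and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the number of cells in generation i. It cannot account for cells that have left. Omit it if divided or undivided cells are too few to fit. Resolution ends by about nine divisions, so late samples may understate suppression.
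5. Assess death with Annexin V and a viability dye. In Th1 responses, add CXCR3, since poor homing can also reduce graft counts.
6. Read the organs together. Brighter CFSE and fewer responders across sites, with unchanged apoptosis, support reduced proliferation. A surplus of divided cells in the node with a shortage in spleen and graft suggests retention. Treated nodes that fill while control nodes empty suggest delayed exit.

Evidence for retention is indirect and limited to one mouse infection model, so it may not carry over to rat grafts. To check, give additional treated and control groups the egress blocker FTY720 daily from just before grafting, and verify that their spleens contain almost no divided responders. A remaining proliferation deficit is hard to attribute to exit.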